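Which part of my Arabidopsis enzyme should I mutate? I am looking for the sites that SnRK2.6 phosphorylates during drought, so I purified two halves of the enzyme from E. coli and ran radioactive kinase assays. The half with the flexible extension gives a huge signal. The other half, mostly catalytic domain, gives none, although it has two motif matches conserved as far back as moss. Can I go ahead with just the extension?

Keep the catalytic half in play. Bacterial fragments can misfold and show no labeling even when a shorter stretch within them is an excellent substrate. Make nested pieces of roughly 120 residues around those motifs, cutting in loops and leaving flanking sequence, then assay them alongside the original. If any labels reproducibly and kinase-dependently, mutate its conserved sites too, however bright the extension is. Check them in protein from plants, because truncation can uncover buried residues. Set that half aside provisionally only if short, soluble pieces also stay blank.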